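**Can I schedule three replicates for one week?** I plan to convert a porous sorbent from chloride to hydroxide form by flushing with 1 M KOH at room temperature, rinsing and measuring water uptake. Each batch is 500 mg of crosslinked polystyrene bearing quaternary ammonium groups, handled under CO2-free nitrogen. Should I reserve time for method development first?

**Best answer:** Carbonate pickup is the usual worry, but your nitrogen covers that.

What catches my eye is the forceful reagent, since driving a step harder can give less of what you want. In emulsion-made polymer particles, for instance, adding oil enlarges the pores only up to a point, after which they shrink.

For base to overshoot by pulling a solid's metal out, there must be metal to pull. In Co2Cl2(bbta), KOH can produce Co(OH)2, probably by stripping cobalt from the linker. That exchange is better done with three 24-hour room-temperature soaks in 1 M ammonia, at 1 mL per mg, and checked by diffraction, as labs' results are mixed.

Your sorbent is entirely organic, and KOH is a standard way to convert it. Book all three batches, flush until the effluent is chloride-free, rinse and measure.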